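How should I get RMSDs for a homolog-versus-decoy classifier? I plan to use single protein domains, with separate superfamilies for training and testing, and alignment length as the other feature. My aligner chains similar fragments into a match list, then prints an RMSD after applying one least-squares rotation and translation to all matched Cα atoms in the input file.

Leakage between training and test sets is the common worry, but your split by superfamily covers it.

Fragment chaining does raise the question of how much freedom the final fit has. When pieces move independently, even unrelated proteins overlay well, because they share short motifs, and decoys start to resemble homologs. That requires each fragment to have its own transformation when RMSD is measured. Your program applies just one to the original coordinates, so differences in overall arrangement remain in the number.

Use the printed RMSD directly. Combine it with the match count N as RMSD − mN, and train m and the cutoff at your required sensitivity. You already have rigid scoring of the matches, so nothing needs recalculating.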